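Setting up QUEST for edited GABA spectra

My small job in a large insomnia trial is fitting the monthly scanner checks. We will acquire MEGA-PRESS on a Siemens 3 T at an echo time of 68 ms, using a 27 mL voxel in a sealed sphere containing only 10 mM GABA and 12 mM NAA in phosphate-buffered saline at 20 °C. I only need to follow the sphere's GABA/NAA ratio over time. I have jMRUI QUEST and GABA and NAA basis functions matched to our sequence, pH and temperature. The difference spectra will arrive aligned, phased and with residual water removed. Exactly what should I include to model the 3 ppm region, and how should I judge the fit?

My signal starts as GABA in a sealed solution, with only NAA and buffer for company. The editing pulse at 1.9 ppm changes the evolution of its 3 ppm multiplet, which then survives subtraction. In brain, macromolecules and homocarnosine would come through with it, and imperfect subtraction could leave creatine. None is in this sphere, so an extra component at 3 ppm could only take area that belongs to GABA.

The same pulse hits NAA, leaving an inverted singlet near 2 ppm in the difference spectrum. That gives me my denominator, provided both basis functions represent the same on-minus-off subtraction as the data. NAA's aspartyl signals lie around 2.5 to 2.7 ppm and belong to its own basis. Narrow phantom lines will expose GABA's multiplet structure, but a basis matched for sequence, pH and temperature already describes that.

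Next come alignment, phasing and water removal, which deal with the main sources of a distorted baseline. QUEST's background estimation would then treat the earliest time points as containing a broad signal. With no protein or lipid present, I would be adding variance for nothing. Shimming will vary monthly, though, so linewidth needs freedom to follow it.

Finally, whatever the model misses lands in the residual, where I can see it. Cramér–Rao bounds should be small at 10 mM in 27 mL, but they assume the model is right, so the residual is my better judge. Changed editing efficiency could move the ratio despite a good fit, and that is something a scanner check ought to register.

I am confident in fitting just the GABA and NAA difference bases, with GABA alone accounting for 3 ppm and no macromolecule, extra Gaussian or background term. I will allow small frequency and damping adjustments, keep the settings identical each month, and plot GABA/NAA. A good fit will leave an essentially structureless residual around 3 and 2 ppm, with Cramér–Rao bounds of a few percent or less.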